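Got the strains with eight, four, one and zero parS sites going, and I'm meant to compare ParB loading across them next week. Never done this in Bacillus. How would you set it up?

I'd use anti-ParB ChIP-qPCR, with the zero-site strain as background, since it needs no further strain construction. Pilot the eight and zero strains first, then process all four together on three separate days.

- Grow 50 ml cultures in the same medium to OD600 0.2 to 0.3, avoiding stationary phase and sporulation.
- Fix with 1% formaldehyde for 20 to 30 minutes at room temperature, quench with 125 mM glycine, and wash.
- Digest with about 4 mg/ml lysozyme for 30 minutes at 37°C before sonicating to 200 to 500 bp, because Bacillus resists sonication alone.
- Save 5% as input, immunoprecipitate with protein A beads, wash, and reverse the cross-links overnight at 65°C.
- Amplify beside a parS retained in all three site-containing strains, about 5 and 10 kb away for spreading, and near the terminus. Report percent input, which corrects for copy number.

Run a ParB western too, especially as one parS lies within parB itself. Fewer sites can mean more ParB at each remaining one, so a single locus won't give total loading.

To compare totals, extend the qPCR to every parS and its flanks, or integrate background-subtracted ChIP-seq signal over each whole enriched region, ideally with a spike-in. BMOE cross-linking of ParB(T22C) is no shortcut. Much of the bound ParB appears to have an open gate, leaving barely any dimer even with eight sites, while hydrolysis mutants such as E78Q close largely without parS.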